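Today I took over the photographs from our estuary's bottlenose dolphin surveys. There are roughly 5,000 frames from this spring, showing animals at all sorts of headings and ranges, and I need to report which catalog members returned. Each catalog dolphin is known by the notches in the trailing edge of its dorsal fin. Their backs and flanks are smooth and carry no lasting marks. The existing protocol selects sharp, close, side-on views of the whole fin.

Would that selection cost me any identifications? It can when animals are recognized by sunken scars, such as healed cookiecutter bites, whose relief may show best at a slant. These dolphins have no lasting body marks, though. All the information is in the fin outline, and a slanted view foreshortens it and can hide notches. The protocol fits the job. I will screen on focus, contrast, angle, and fin visibility together, take the best broadside image of each dolphin per encounter, and compare it with the catalog as usual.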